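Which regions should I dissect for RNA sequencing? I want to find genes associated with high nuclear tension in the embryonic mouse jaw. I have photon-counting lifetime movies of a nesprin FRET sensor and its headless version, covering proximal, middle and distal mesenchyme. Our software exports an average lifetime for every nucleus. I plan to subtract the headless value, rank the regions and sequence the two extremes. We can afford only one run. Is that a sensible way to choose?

A quick ranking could have you sequencing the most autofluorescent region as your "low tension" sample. Autofluorescence decays fast and drags average lifetimes down. The subtraction could also produce negative tensions. Truncated controls usually show more FRET and shorter lifetimes than their sensors, but nesprin-2G and NEMP1 controls can read longer in mouse embryos. Evidence for that reversal is narrow and its cause unknown, so check your own constructs.

First, refit your movies.

1. Fit each whole field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with a measured or fitted Gaussian instrument response, by Poisson maximum likelihood. Use one exponential if a second is unsupported.
2. Segment the envelopes and pool each one's photons across frames, sacrificing faster dynamics.
3. Fix τauto and the response at the field's values, because single nuclei rarely support two free lifetimes. Fit A, B and τsignal, and keep τsignal alone.
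4. Scan the window's end point, using one automatic goodness-of-fit rule to cut the tail before background inflates the lifetime.

Then establish what those lifetimes mean.

5. Image a donor-only construct, which should read longest. It gives E = 1 − τ(sensor)/τ(donor-only), but does not define zero force.
6. Confirm that headless localises like the sensor, then compare their means. Equal spread is acceptable.
7. Check that headless stays steady across all three regions. A gradient shared with the sensor suggests an artefact.
8. Confirm that Rho-kinase inhibition shortens the sensor's lifetime relative to vehicle. Apply stretch too, testing both mean and variance.

Headless qualifies as a baseline if it is correctly localised, stable and shorter, and relaxation moves the sensor at least partway towards it. If it reads longer, that alone proves neither compression nor failure.

Once force dependence holds, rank the regions by the full-length sensor's τsignal, with embryos as replicates. Dissect the extremes if they differ consistently, and label them as relatively high and low tension, without piconewton values.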